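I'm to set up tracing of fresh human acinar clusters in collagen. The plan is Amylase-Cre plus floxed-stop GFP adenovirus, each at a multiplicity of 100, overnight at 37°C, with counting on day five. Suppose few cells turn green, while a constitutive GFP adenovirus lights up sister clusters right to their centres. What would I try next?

Most people would blame poor penetration of the clusters, but green centres in the control would dispose of that.

I'm more interested in the long incubation of something still biologically active. Other processes don't stop while the one I want proceeds, so the starting state gets steadily used up. Single-nucleus sequencing has a version of this: raising magnesium for the RNA-copying step recovers more RNA but muddies the accompanying map of accessible DNA, probably because a leftover enzyme reactivates and goes on cutting during the incubation.

In my dish, the competing process is the cells' own conversion to a duct-like state. Every warm hour allows more delivery but leaves less Amylase promoter activity to make Cre. I'd miss cells that began as acinar, and a longer warm exposure would only be chasing a fading promoter.

The way out rests on a fact I couldn't have deduced: adenovirus still transduces these cells at 4°C, where they stay acinar. So I'd keep the dose, resuspend freshly isolated clusters in cold, serum-free Advanced RPMI, and refrigerate them with both viruses overnight. Three hours isn't dependable. Next morning I'd wash, add medium with 5% serum and move them to 37°C for expression. After five warm days I'd look for labelling approaching 30%, above that of a warm-transduced portion from the same donor.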